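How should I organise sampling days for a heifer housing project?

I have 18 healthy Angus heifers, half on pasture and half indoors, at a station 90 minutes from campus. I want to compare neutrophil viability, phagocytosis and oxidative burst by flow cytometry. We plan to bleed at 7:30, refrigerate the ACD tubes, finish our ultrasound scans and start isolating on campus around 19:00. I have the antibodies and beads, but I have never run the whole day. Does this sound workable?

Best answer: The evening isolation will not work. Neutrophils start dying within hours, even in refrigerated blood from healthy cattle, and ACD holds them no better than EDTA. Expect about 90% viability up to three hours and about 80% at six. By your start time, around a third could be apoptotic, and most preparations would probably miss an 80% cutoff.

Begin isolation by 10:30, three hours after the first draw. Your bleeding window is 180 minutes minus packing, travel, handover and a margin. With 10, 90, 5 and 25 minutes for those, you have 50 minutes. If eighteen heifers take longer, split them into batches containing both housing groups.

Pay for a driver to take the tubes while you scan. This is the expense that matters most. Failing that, isolate at the station, or scan first and bleed just before leaving, as long as the time since feeding is the same at each visit.

Write down each tube's draw and isolation times, and alternate pasture and indoor animals. Phagocytosis can climb during the first three hours, so bleeding one group first could create a false housing effect.

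For viability, use a granulocyte marker plus annexin V and propidium iodide. Remove only debris on scatter, because a tight gate loses dying cells. Report double-negative neutrophils as a share of all neutrophils. A dye-exclusion count would score early apoptotic cells as alive.

Keep glucose in the assay medium constant and state its concentration. It boosts burst and might hide a deficit, so consider testing with none and with 7.2 mM.

Before starting, rehearse with paired tubes, processing one immediately and one at your longest delay. Count individual passes, since a decent mean can hide many failures. Later, plot your real results against delay. The three-hour limit rests on little data and is not a sharp boundary, but rely on longer storage only after showing that it works.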